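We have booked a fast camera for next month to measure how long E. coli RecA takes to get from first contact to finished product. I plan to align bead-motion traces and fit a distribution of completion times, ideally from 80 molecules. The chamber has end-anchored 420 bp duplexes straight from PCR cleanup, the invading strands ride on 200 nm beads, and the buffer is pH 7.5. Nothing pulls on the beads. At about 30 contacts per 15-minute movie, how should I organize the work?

Spend the time before the booking on a new target. A short, completely double-stranded one will give almost no products under those conditions, leaving you with the lifetimes of unsuccessful contacts.

Prepare the anchored 420-mer and a 340-mer that pairs with its center, anneal them, and isolate the hybrid from a gel. The invader must complement the entire anchored strand, including the 40 exposed nucleotides at either end. Stable capture should then reach roughly 10–20% of contacts lasting over 200 ms, with around 1% when RecA is omitted.

Expect to discard a third of the wash-resistant tethers because their final motion differs from a 420 bp standard. You therefore need about 80 / (30 × 0.15 × 0.65), or 28 movies, which is seven hours of recording. These yields have had little independent checking, so verify them on your current camera, and confirm displacement through release of beads on the outgoing strand.

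Fit completion times from qualifying traces, allowing for events cut short when a movie ends. Report them as kinetics for a tailed substrate with 340 bp to displace, because the first step may be RecA-assisted annealing.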